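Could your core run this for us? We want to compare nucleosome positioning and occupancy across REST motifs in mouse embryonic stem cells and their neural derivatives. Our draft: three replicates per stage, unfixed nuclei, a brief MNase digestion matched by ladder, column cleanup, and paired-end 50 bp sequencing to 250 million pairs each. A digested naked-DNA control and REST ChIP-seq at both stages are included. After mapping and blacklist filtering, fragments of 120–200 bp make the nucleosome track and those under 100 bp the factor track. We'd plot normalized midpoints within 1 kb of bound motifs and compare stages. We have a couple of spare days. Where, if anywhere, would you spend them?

Preparing unfixed nuclei gives nucleosomes some opportunity to slide and factors some opportunity to leave. Cold, ATP-depleted nuclei limit remodeling, and ChIP-seq identifies bound sites independently, so neither seriously threatens the comparison. The column may discard the shortest fragments, thinning the factor track, but it retains nucleosomal DNA well.

MNase prefers AT-rich sequence, which the naked DNA addresses, and its yield depends on digestion extent, which ladder matching reasonably controls. But what else survives a brief digestion? The enzyme is obstructed by any sufficiently stable protein complex. REST binds a long motif and recruits bulky corepressors, and with incompletely trimmed flanks, that assembly could leave fragments of 120–200 bp. Evidence that it does so is mixed across labs.

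Cleanup then removes the proteins, and with them the evidence of what protected each fragment. The size filter would call all of those fragments nucleosomes.

Would that error cancel between stages? Probably not, because REST generally falls during neural differentiation. Protection by REST in stem cells could be replaced by a true nucleosome in neural cells, making a real gain look like no change. It could also suggest a fragile nucleosome where none exists. The risk sits exactly at the motif and varies with the biology being compared.

Nothing in the draft separates these readings. Naked DNA has no proteins, REST ChIP-seq cannot say whether histones are also present, and deeper sequencing only measures the ambiguous peak more precisely. Heavier digestion could remove both a factor complex and a fragile nucleosome.

I would spend the two days on a native histone H3 immunoprecipitation from the same digests at both stages, taken before cleanup and sequenced alongside the inputs. If the 120–200 bp fragments over the motif are recovered about as efficiently as the flanking nucleosomes, keep your original track and interpretation. If they are selectively depleted, treat that central signal as probably nonhistone protection and base the positioning and occupancy comparison on the H3 fragments.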